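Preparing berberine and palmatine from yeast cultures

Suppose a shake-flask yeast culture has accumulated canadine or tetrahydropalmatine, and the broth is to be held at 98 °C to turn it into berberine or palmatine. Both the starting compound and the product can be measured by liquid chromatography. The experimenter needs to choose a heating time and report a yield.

Let the product set the heating time. Most substrate disappears within 4 hours, but product keeps forming long afterward, and 36 hours gives about four times as much.

Before heating, measure molar substrate (S0) and product (P0), since broth may already hold much of its final product. For a later product concentration P, net yield is (P − P0)/S0. This ranges from about a third to 80%, so determine it for each broth. Allow about 36 hours, and stop when samples taken many hours apart show no product increase beyond replicate error.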